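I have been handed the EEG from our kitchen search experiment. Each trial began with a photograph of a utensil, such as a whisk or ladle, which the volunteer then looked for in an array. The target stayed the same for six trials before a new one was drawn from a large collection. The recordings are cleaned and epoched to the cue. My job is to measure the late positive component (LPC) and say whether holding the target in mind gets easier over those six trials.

The cues are object photographs, and that changes what I expect. The falling LPC belongs to simple shapes. With photographs, the same window can hold a frontocentral negative slow wave that shrinks with repetition. Voltage would rise, and under the LPC label I would report growing effort while people got better at finding the whisk.

So identification comes first. Using averaged mastoids and a 200 ms pre-cue baseline, I will collapse across repetitions, plot Fz, Cz and Pz separately, and map 475–700 ms. A centroparietal positivity supports an LPC, while a sustained frontocentral negativity supports the slow wave.

Then I will take each volunteer's signed Cz mean in that window per presentation and run a Greenhouse–Geisser-corrected ANOVA, keeping presentations one and two apart. For a negativity, a positive later-minus-first difference means shrinkage.

The N2 (200–250 ms, Cz) and N400 (350–450 ms, sites from the collapsed map) get their own scores, since novelty and familiarity change too. The slow-wave reading rests on little evidence, so I will check it against reaction times and contralateral delay activity.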